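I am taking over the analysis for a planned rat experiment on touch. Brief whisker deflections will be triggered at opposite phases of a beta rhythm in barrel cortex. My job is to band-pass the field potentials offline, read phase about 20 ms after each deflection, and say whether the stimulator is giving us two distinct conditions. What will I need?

That readout sits within the whisker-evoked response. In human alpha, opposite conditions nearly converge shortly after loud sounds under zero-phase filtering, while causal estimates stay nearly opposite. Evoked activity may leak backward through the filter, or the rhythm may reset while the causal estimate trails it. I can't assume rats will match, so I'll compare zero-phase and past-samples-only estimates at onset and at 20 ms. I'll label the later phases by method, taking neither as ground truth. If both hit the targets at onset, I'll approve the stimulator and keep the data.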